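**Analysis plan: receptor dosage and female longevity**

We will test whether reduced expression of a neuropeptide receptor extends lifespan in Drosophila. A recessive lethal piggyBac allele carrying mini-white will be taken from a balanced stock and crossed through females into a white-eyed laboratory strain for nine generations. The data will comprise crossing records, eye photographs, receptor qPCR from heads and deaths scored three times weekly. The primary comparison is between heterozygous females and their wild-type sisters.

**Line eligibility.** Identity will be settled before outcomes are examined. Pigmentation and lethality are insufficient, because an unannotated lethal insertion could segregate from the intended allele and give darker eyes. Every shade seen among age- and sex-matched flies, in any generation, will therefore found its own line. After breeding, founders will undergo transposon–receptor junction, transposon-internal and genomic control PCRs alongside both parental strains. Eligible lines must be junction-positive, yield one pigmented shade and pass final retesting, however pale they are. If the junction is lost, crossing will restart.

**Outcomes.** Shades will never be pooled. Lines with only another insertion will be analysed as separate controls, without assuming wild-type expression. Expression ratios will be calculated as 2^(−ΔΔCt) from six biological replicates. A reduction of around a quarter is compatible with heterozygosity, whereas unchanged or increased expression will prompt a review of genotype and selection records. Survival will be compared by log-rank test.

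**Limitations.** The prevalence of extra insertions is unknown, and sorting can miss them. Any claim of a single insertion will require mapping or copy-number measurement.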